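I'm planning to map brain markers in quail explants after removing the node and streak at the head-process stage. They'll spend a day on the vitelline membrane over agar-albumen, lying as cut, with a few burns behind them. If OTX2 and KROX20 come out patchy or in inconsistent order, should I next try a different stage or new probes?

Look first at how much the tissue can move. A slit sheet that is restrained on only one side can refold as it grows, scrambling the map even when every region is correctly specified.

In chick, the separated neural halves collide and push back into the open midline, often carrying OTX2 behind KROX20. I suspect that quail would do likewise, in which case you would be replacing perfectly good probes.

Try the chick remedy. Clear the saline and yolk, slide the cut edges into contact, and surround the whole explant with nearby burn spots, using a soldering iron at about 250°C. Pilot the distance for quail so that the slot stays shut and nothing scorches. Film these beside explants mounted your original way. If movement is responsible, open explants should protrude backwards, while closed ones should heal and keep OTX2 in front.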